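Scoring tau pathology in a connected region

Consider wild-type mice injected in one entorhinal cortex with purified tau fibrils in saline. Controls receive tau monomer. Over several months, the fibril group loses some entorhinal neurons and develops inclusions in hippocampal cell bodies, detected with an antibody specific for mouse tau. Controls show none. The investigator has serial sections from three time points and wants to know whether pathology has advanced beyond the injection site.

Downstream labeling beside a dying projection needs special care when an AAV supplies the harmful protein. Degenerating terminals may then release vector into the target region, and a harmless reporter control cannot exclude this because its axons remain intact. These mice, however, received only purified protein. There is no vector to escape, so reporter co-injection and vector genome assays serve no purpose, and the standard analysis applies.

Code the slides, outline each hippocampal subfield, and sample sections at a fixed interval from a random start. Count inclusion-bearing neurons using one staining threshold, and divide by all neurons sampled in that subfield. Compare fibril and monomer groups across time, with the mouse as the experimental unit. Check injection placement, include a weakly connected region for comparison, and record entorhinal cell loss.

A burden that grows in connected regions only after fibril injection can be reported as spread of seeded tau pathology. As in any seeding experiment, the counts alone do not establish the route the seeds took.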